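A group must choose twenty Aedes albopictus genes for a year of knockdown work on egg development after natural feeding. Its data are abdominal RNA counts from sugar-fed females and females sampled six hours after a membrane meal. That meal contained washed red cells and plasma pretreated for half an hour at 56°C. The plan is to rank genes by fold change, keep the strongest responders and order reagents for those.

Expression reflects the meal actually swallowed, and heating plasma changes that meal. Let S, H and U be a gene's mean log expression after sugar, heated and unheated meals. The ranking needs U − S, which equals (H − S) + (U − H). These data supply only the first term. The second can be substantial for hundreds of genes, including some involved in oogenesis, so good candidates may be discarded. Evidence across colonies is thin, so measure it. Split each donor's plasma, heat half, mix each portion 1:1 with the same cells, and feed both alongside sugar. Rank on U − S before ordering.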